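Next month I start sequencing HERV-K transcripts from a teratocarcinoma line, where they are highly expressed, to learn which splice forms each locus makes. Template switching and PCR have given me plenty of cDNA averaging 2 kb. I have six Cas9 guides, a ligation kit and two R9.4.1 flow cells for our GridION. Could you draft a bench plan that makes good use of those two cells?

Your yield depends mainly on keeping adapters off the uncut cDNA. The customary phosphatase treatment cannot do this alone, since every molecule keeps its 3′ hydroxyls. The likely result is a half-ligated adapter whose motor strand is unattached to the insert. Short Fragment Buffer will not wash it away, and upward of half your working pores may register adapter instead of reading.

To see the scale, multiply micrograms by three and divide by mean kilobases. A 2 µg input gives you about 3 pmol of ends, fifteen times what 30 kb genomic fragments would contribute.

1. **Terminate the original ends.** Set up 50 µL in transferase buffer with 2 µg of cDNA, 20 U terminal transferase, 0.25 mM CoCl₂ and 0.1 mM ddGTP. Leave it at 37 °C for the full two hours, heat at 75 °C for 20 minutes, and recover the DNA on beads. This must precede cutting, or you will block your target ends too.
2. **Remove the phosphates.** Use heat-labile phosphatase at 37 °C for 30 minutes, and stop it with five minutes at 80 °C.
3. **Open the targets.** Incubate with 10 pmol of Cas9-guide complex at 37 °C for 15 minutes.
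4. **Release Cas9.** It otherwise masks one side of each break. Run a thermolabile protease at 56 °C for 10 minutes and inactivate at 70 °C for 15 minutes, unless your enzyme requires different conditions. Expect around four times the data from this alone.
5. **Complete the library.** Perform dA-tailing and adapter ligation, then a 0.4× bead cleanup with Short Fragment Buffer washes.

Load only one flow cell at first, because this recipe has not been widely validated, although abundant repeats on R9.4.1 suit it best. Watch for 30 minutes, expecting very little adapter signal. If there is a lot, revisit step 1. If pores are mostly idle, you probably need more adapted target. Before using the second cell, check that alignments begin at all six guide sites and head in both directions, allowing for some imbalance between guides.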